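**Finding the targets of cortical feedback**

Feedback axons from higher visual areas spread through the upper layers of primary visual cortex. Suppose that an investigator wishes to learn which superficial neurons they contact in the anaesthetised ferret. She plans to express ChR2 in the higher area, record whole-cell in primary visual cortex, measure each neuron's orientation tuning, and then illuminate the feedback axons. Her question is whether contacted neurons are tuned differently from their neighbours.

Most people would first borrow the slice recipe and apply TTX with 4-AP to every cell. In an intact animal this is costly, because silencing the cortex prevents tuning measurements in the next neuron. Accepting every EPSP as direct is no solution, since local neurons can pass excitation along.

Mouse motor cortex offers a more economical approach. There, in vivo, some light-evoked EPSPs withstand topical TTX, and they reliably begin earlier than those that are abolished. A drug-tested sample can therefore set a timing rule for other cells. The surviving responses may not even require 4-AP, although that point is more tentative and remains unexplained. For the ferret, the mouse procedure is a starting point, to be checked as follows.

First, evoke baseline EPSPs with 2 ms pulses at 20 mW across a 400 µm spot. Define latency as the interval between the start of the light and 10% of peak amplitude.

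Second, once the day's visual measurements are complete, apply 1 mM TTX to the craniotomy while holding a cell. Establish that spikes are gone and repeat the stimulation. A remaining EPSP classifies that cell as connected.

Third, test the need for 4-AP in several cells from a pathway known to be direct, concentrating on those whose responses were abolished. Add it at 100 µM alongside the TTX. Recovery shows that TTX alone overlooks direct inputs, and the calibration must then use both. If short-latency responses persist in TTX alone and nothing recovers, 4-AP can be dropped.

Fourth, compare the pre-drug latencies of the two classes and choose a dividing value. Mouse anterior lateral motor cortex uses 5 ms, but latencies differ even between mouse motor areas, so the ferret requires its own figure.

Finally, let that comparison determine the design. If the distributions overlap, continue testing cells pharmacologically. If they are distinct, hold the illumination constant, infer connections from latency, and compare tuning in undrugged cortex.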